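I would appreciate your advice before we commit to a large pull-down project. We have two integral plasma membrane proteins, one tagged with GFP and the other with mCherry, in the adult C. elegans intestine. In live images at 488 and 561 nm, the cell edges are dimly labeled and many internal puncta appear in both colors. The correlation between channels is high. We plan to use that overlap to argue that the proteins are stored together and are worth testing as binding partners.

Puncta appearing in both colors are suspicious, because gut granules fluoresce under both lasers and can create that correlation themselves. Your tags are membrane-anchored, so they should tolerate heat fixation, which nearly extinguishes granule fluorescence. Give washed adults about 1 ml of 95°C water without levamisole, piloting seconds to a minute, then cool immediately. Validation is scant, so at matched settings confirm that untagged guts darken and both reporters retain their live edge pattern and brightness. Recalculate the correlation before committing, remembering that preservation of any internal pool also needs checking against live worms.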